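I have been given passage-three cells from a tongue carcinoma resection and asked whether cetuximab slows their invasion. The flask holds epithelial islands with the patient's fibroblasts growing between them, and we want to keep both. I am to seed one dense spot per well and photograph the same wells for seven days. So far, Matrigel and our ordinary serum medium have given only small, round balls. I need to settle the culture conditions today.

My first thought is to add collagen I, but those fibroblasts would pull on its fibres and could wreck the gel in about five days. A contracted spot might even pass for a cetuximab response. I know of no safe dose, so I'll use pure Matrigel at 4 mg/mL and get invasion from the medium.

That means growing cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum, then centrifuging their medium, filtering it at 0.22 µm and freezing one pool at −80°C. I'll mix this 1:1 with complete Endothelial Cell Growth Medium 2.

Each well of a 96-well imaging plate gets 30 µL of gel, left to set for two hours. I don't need embedding, so I'll spot 5,000 cells in 5 µL on top, where they grow faster. Feeding every two to three days seems sensible, though it is untested.

The evidence for this recipe is thin, so I'll follow untreated wells to day seven, looking for retraction, and stain for E-cadherin and vimentin to check that both populations survive.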